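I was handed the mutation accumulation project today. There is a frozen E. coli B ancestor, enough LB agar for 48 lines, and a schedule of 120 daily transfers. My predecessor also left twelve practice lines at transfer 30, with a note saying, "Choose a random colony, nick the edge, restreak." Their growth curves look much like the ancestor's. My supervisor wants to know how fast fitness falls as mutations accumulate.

The word "edge" bothers me. That is where cells are still dividing and where fast growers should be enriched, so nicking it every day would tend to mask the decline I am supposed to measure. The practice lines may simply be too young to show anything, but I cannot treat them as reassurance. Would the middle be safer? No, it is starved, and I would be steering toward slow, stress-hardy cells and overstating the loss. Any fixed spot selects for something. I need a fair draw from all the living cells.

So I will start afresh. I will mark plates before inoculating and take whichever isolated colony grows closest. At 24 hours I will collect the whole thing, rim and all, keeping clear of its neighbors. It goes into 1 mL of sterile phosphate-buffered saline, gets vortexed until smooth, and is streaked at once. This week I must pilot the dilution so that colonies come up well apart.

I also need a clock. Weekly dilution plates will give me viable cells per colony, N, and hence about log₂N generations per transfer. I will plot against generations, since otherwise smaller colonies could pass for a change in selection.

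What does mixing leave unfixed? Faster mutants still get ahead inside the colony. Beneficial mutations might be over-represented by a fifth to a third, possibly more, depending on the model. I will simulate 120 cycles of growth to my N with one random founder each, once with mutations affecting growth and once without. Then I will set the mean fitness, the variance among lines and the fraction fitter than the ancestor beside my measurements. I expect a range of mutation rates and beneficial fractions to fit, so I will report that range and budget for sequencing.

The practice lines get recorded separately as edge-picked, and I will compare their heat and ethanol survival with the ancestor's. Too little is known for me to guess the size of their bias.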